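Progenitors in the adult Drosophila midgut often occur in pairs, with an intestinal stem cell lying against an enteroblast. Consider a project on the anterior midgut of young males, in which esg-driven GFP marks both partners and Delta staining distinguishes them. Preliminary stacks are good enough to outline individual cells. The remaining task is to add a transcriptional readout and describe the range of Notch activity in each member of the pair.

Most workers would reach first for Su(H)GBE-lacZ. It marks enteroblasts clearly, but leaves stem cells at background, making their low Notch activity appear to be zero. The decisive step is to choose E(spl)mβ-lacZ, which is strong in enteroblasts and generally detectable, though much weaker, in stem cells.

Stain reporter guts alongside two controls. Reporter-free guts define background, while reporter guts expressing Notch RNAi test whether the weak signal depends on the receptor. Restrict knockdown to adults with esg-Gal4 and temperature-sensitive Gal80, moving all groups from 18°C to 29°C for up to a week. Keep reporter dosage equal in the flies that carry it.

Set the exposure for stem cells, adding a lower, cross-calibrated one if enteroblasts saturate. For each cell, take the mean within an eroded three-dimensional mask and subtract the median of matching reporter-free cells. Plot all values without a threshold. Stem cell signal should persist away from bright neighbours and essentially disappear after knockdown. Because linearity is unestablished, do not report the partners' brightness ratio as a ratio of Notch activity.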